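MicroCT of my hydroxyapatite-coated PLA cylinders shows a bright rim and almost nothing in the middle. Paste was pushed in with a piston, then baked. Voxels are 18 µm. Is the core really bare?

Not necessarily. At 18 µm voxels, a coating a few microns thick can be invisible, and beam hardening can brighten the rim. Still, a sparse core is my best bet, because pressed paste often loses water and jams in the outer pores.

Split a cylinder, stain with 2% alizarin red at pH 4.2 for five minutes and rinse well, alongside an uncoated control. Red core struts mean the scan missed the coating. Backscattered SEM with EDS will settle a faint result.

If it is bare, split another before baking. If the centre is empty and your die lets water escape, try pressing at 100 to 200 mm/min to the same force, since a slow stroke probably drains the paste before it gets in. Failing that, use thinner, well dispersed paste or vacuum infiltration. A packed centre means the powder arrived but never bonded, so bake longer, timing from when a thermocouple in a dummy core reaches temperature.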